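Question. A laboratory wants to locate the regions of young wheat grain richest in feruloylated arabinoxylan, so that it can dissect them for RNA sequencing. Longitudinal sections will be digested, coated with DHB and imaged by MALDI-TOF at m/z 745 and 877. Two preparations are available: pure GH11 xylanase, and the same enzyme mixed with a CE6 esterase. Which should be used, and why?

Model answer. The dissection will be guided by one property, mass, measured in a mixture of close relatives. A single property cannot tell apart species that coincide in it, so their sum is reported as the compound being sought. In magnetic resonance of mouse lumbar cord, for example, the peak conventionally called myo-inositol is probably mainly glycine, which resonates almost on top of it.

Here the coincidence involves acetylated oligomers at 743 and 875. Their M+2 isotopes appear at 745 and 877 with roughly a tenth of the parent intensity, while feruloylated signal can be under a hundredth of the nonferuloylated signal. The brightest regions may therefore be those richest in acetyl groups, and the wrong cells would be sequenced.

The mixture should be used. Young wheat arabinoxylan is so heavily acetylated that xylanase alone leaves the feruloylated peaks masked, and the CE6 enzyme, an acetylxylan esterase, exposes them. Alkali is no substitute, since it removes ferulate as well. After showing that the esterase leaves a feruloylated standard intact, the laboratory should digest for three hours at 40 °C in saturated humidity, using enough to abolish 743 and 875. It should then dissect where the remaining feruloylated signal is highest relative to nonferuloylated signal.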